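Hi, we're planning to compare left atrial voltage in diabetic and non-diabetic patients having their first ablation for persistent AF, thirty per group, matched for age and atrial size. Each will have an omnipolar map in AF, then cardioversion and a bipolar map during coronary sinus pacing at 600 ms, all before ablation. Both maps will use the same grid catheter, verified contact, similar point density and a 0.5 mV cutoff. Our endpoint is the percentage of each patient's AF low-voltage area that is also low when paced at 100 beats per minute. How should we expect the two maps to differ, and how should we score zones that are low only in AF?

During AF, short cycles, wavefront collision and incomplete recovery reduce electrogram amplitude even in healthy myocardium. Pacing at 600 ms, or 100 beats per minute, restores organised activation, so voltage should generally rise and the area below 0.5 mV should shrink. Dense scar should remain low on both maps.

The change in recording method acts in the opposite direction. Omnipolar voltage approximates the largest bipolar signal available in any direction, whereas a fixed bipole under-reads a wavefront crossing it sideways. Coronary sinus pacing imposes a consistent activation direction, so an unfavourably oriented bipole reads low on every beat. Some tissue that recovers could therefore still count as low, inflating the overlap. That is inflation only if the overlap is read as a measure of scar, however. What does this endpoint actually claim? It describes how much AF low-voltage area is also low on a standard paced bipolar map, obtained the same way in every patient. Orientation limits the biological interpretation of that reading without preventing the comparison. Contact and density are controlled, and both maps precede any ablation injury.

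Nor is a faster map needed. Some tissue might fail only at short cycle lengths, but the question specifies 100 beats per minute, and 600 ms is exactly that rate. A zone above the cutoff there has a definite score, whatever it would do under greater stress.

The study can proceed as planned, with less low-voltage area expected on the paced map. Zones low only in AF count towards the denominator and not the numerator, and the resulting percentages are compared between the two groups. They should be reported as low in AF but not at 600 ms, without being labelled artefact or normal myocardium.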